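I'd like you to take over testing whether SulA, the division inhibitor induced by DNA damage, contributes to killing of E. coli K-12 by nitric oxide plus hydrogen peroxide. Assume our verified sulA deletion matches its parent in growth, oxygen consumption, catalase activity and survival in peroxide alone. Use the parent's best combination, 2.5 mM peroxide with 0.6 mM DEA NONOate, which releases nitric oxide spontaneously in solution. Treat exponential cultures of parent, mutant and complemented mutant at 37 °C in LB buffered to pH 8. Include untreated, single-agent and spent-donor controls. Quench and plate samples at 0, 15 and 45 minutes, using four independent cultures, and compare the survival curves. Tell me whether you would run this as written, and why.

The chemistry is the first thing I would question, because DEA NONOate releases nitric oxide more slowly as pH rises. I know its half-life to be roughly two minutes at pH 7.4 and 37 °C, which suggests something nearer eight minutes at pH 8. Most of the release would still occur by your 15-minute sample, and nearly all by 45. The buffer keeps that rate similar across strains, and you already have this as the parent's best combination, so delivery is not an objection.

Could the strains experience different doses? Nitric oxide inhibits respiration and catalase, so a difference in either could masquerade as a SulA effect. Your mutant matches its parent in both, as well as in growth and survival in peroxide alone. The spent donor covers breakdown products, and complementation addresses an unrelated mutation.

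The readout deserves more thought. SulA stops division, and a filament yields only one colony, so a mutant that kept dividing could appear to survive better without suffering any less death. That requires appreciable growth during exposure, however, and millimolar peroxide together with nitric oxide should largely stall both strains. The 15-minute sample leaves especially little room for it, and the time-zero and single-agent counts help distinguish multiplication from loss. If SulA instead prevents damaged cells from ever resuming division on the plate, that is a real contribution to the killing you want to measure.

I also wondered whether 45 minutes is too short for SulA to act, since induction could be delayed while metabolism is inhibited. But colony formation includes the whole recovery period, so a late effect still registers. Continued chemical killing after sampling would blur the curves, but you already quench, and dilution for plating lowers both agents further.

Yes, I would run it as written, and I am fairly confident it will be interpretable. Better mutant survival that complementation reverses would implicate SulA, while closely overlapping curves would argue against a substantial contribution under these conditions.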